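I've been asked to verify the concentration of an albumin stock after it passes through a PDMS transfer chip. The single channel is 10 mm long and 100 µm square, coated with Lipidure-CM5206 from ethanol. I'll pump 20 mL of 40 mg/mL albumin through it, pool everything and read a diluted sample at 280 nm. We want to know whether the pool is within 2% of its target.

There will be 800 mg of albumin passing just 0.04 cm² of wall. PDMS coated from ethanol can still adsorb albumin, and if protein were scarce or I were imaging the walls, I'd coat from ethanol/chloroform. But an adsorbed layer holds on the order of a microgram per square centimetre at most. Even complete coverage would cost me less than a millionth of the load, far inside our tolerance. Changing solvent couldn't affect the answer. I'll use the chip as it is and read the pooled sample normally.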